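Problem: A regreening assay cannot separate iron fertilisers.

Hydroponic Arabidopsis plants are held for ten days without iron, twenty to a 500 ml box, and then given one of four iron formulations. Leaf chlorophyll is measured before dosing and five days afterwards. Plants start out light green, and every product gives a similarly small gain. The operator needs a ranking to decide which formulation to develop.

Remedy: Repeat the starvation stage with one plant per 400 ml, or at least 100 ml each, keeping manganese and zinc at full Hoagland strength. These metals enter through the induced iron-uptake system and appear to cause part of the yellowing. At 25 ml each, plants accumulate less of them and stay greener, leaving little colour for any fertiliser to restore. Adding more crowded boxes will not widen that range. The size of the effect depends on the setup, so confirm that young leaves have much less chlorophyll than equally spaced, iron-fed controls before ranking products.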